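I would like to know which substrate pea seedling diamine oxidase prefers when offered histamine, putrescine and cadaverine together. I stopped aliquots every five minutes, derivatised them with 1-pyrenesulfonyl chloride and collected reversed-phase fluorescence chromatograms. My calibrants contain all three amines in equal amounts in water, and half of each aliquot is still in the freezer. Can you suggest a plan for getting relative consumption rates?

Your three substrates may produce five peaks, and mixed calibrants cannot tell you whose they are. The linear diamines contribute one each. Histamine can contribute three, far apart, although each carries two pyrenes and emits as an excimer. If its last peak hides under cadaverine, the apparent cadaverine decay will blend two rates.

1. Derivatise a dilution series of each substrate individually, plus a reagent blank. Support for the splitting is slim, so this check decides your assignments.

2. Examine the complete chromatogram with excitation at 350 nm and emission near 486 nm. Look especially ahead of putrescine and immediately behind cadaverine. Genuine histamine products increase with dose, show excimer spectra and, if you can measure mass, appear near m/z 640.

3. Separate cadaverine from its neighbour to a resolution of at least 1.5, then analyse the frozen aliquots.

4. Use combined histamine area for every calibrant and time point. Otherwise, a shift between products could masquerade as consumption.

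5. Spike stopped reaction mixture to check calibration slope and, independently, recovery. Use standard addition if the slope differs from water.

Then fit the initial concentration declines and compare them.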